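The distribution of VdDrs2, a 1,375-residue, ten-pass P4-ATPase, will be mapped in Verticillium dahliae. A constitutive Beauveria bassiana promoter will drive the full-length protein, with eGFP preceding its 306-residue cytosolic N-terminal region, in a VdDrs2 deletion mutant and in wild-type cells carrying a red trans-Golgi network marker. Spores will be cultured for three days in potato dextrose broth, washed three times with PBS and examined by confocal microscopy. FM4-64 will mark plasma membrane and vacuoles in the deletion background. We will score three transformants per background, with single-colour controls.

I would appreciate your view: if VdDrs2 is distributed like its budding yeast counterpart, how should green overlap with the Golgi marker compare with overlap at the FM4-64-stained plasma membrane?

The position of the eGFP deserves a first look, because a P4-ATPase must fold ten membrane spans and pair with a Cdc50-family subunit to leave the endoplasmic reticulum. A tag that blocked either step, or masked a sorting signal, could put the fluorescence in the wrong place.

That is unlikely with this design. The eGFP sits in the cytosol at the far end of a 306-residue region, well removed in sequence from the membrane spans and catalytic core. These proteins have no cleavable signal peptide for it to obstruct, and the regulatory C-terminal tail is left intact. Serious misfolding would also tend to reveal itself as perinuclear ER rings or green vacuolar contents, rather than mimic Golgi puncta. The deletion-background transformants offer a ready check on function as well, since a working fusion should correct the mutant's defects. The tag gives no reason to alter the prediction.

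Budding yeast Drs2 resides mainly in the trans-Golgi network, where it flips phospholipids to support vesicle formation. It cycles through endosomal compartments, and the small fraction reaching the cell surface is efficiently retrieved. A similarly distributed VdDrs2 should therefore form cytoplasmic puncta, many of them coinciding with the red marker. In the FM4-64 samples, the dye will outline the plasma membrane soon after addition, and that outline should carry little green. Some internal puncta may become double-labelled as the dye travels towards the vacuoles, which is consistent with the same recycling route.

Across the transformants, expect strong, punctate overlap with the trans-Golgi marker and much weaker, possibly undetectable, overlap at the plasma membrane.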